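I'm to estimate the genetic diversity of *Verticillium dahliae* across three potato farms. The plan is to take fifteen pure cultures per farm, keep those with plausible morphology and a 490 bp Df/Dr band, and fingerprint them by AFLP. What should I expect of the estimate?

One marker will decide what goes into my pool. Such markers often extend to groups missed during validation, whose differences then pass for the target's own. I remember that a reporter used to sort mouse dopamine neurons also collects other neurons, distorting the pooled RNA profile.

My sorter is the PCR. If it admits another species, those fingerprints will look like a remote lineage, and my diversity estimate will be too high.

And Df/Dr can admit one: *Gibellulopsis nigrescens*, a similar-looking potato fungus, often gives that band, for no established reason. Host, appearance and band together remain presumptive. Before fingerprinting, I'll sequence each candidate with ITS1/ITS4 and put it in a tree with authenticated references from both genera. I'll keep those that fall with *V. dahliae*, once A1f/A1r has excluded *V. longisporum*.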